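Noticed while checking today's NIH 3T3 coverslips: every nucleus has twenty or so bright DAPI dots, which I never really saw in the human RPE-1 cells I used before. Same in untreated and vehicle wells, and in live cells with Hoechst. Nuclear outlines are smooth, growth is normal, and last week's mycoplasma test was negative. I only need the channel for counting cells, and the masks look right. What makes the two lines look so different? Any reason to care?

Those dots are chromocenters, a normal feature of mouse nuclei, and they're no reason to worry.

Mouse chromosomes carry large blocks of AT-rich major satellite DNA beside their centromeres. These blocks cluster into compact heterochromatin, and because DAPI and Hoechst both favor AT-rich DNA, the clusters shine brightly in fixed and live cells alike. Human satellite DNA differs in composition and clusters less conspicuously, so RPE-1 nuclei look much smoother.

Since your masks look right, carry on counting. If a later batch starts splitting single nuclei into several objects, blur slightly before thresholding and separate touching nuclei by shape rather than intensity.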